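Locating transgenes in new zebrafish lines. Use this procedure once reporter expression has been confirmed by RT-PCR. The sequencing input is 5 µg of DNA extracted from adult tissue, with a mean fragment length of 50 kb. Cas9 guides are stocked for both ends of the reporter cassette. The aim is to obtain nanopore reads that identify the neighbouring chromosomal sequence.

1. Estimate the background ends, because their number decides the preparation. Multiply micrograms by three and divide by mean kilobases, which gives 0.3 pmol here. Amplified cDNA carries several picomoles, and its 3′ hydroxyls appear to drag adapters into the pores unless capped with ddGTP. This long genomic DNA has few ends, so follow the standard procedure without capping.
2. Handle the sample with wide-bore tips, since every break adds two ends and shortens the readable flank.
3. Apply heat-labile phosphatase to suppress reads from existing breaks. Inactivate it by heating so that the new cuts keep their phosphates.
4. Cleave with the Cas9-guide complexes. Choose guides whose PAM side faces out of the cassette, because bound Cas9 covers the other end and most reads run toward the PAM side.
5. Add dA tails and ligate adapters, then clean on beads to remove free adapter.
6. Load the flow cell and check that reads begin at the cut sites. Align their outer portions to the genome to place each insertion.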